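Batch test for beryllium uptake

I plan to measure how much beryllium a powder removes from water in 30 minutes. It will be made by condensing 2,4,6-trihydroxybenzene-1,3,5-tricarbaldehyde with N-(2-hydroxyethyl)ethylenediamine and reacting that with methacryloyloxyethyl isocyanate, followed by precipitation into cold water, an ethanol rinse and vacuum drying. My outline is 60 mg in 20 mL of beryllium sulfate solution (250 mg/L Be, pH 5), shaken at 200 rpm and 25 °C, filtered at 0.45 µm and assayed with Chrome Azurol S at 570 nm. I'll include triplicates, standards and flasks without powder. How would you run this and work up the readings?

Run it as outlined, checking the final pH and containing the toxic beryllium solutions and waste. Dilute filtrates into the calibration range, roughly 500- to 1,000-fold, and buffer them like the standards. Taking C₀ from the filtered powder-free flasks and C from the treated ones, removal is 100(C₀ − C)/C₀ percent and uptake is (C₀ − C) × 0.020/0.060 mg/g. A 30 mg/L drop thus means 12% and 10 mg/g. Report the mean and standard deviation.

Could shed organics distort the assay? A powder precipitated from water and rinsed with ethanol should release little, and after that dilution, traces would neither absorb appreciably at 570 nm nor compete with the excess dye.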